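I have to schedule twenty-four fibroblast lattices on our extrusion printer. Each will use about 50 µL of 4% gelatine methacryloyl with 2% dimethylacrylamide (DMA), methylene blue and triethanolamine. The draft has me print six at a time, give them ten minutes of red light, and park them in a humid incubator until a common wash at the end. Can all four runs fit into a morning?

This timetable treats a solid object as a safe stopping point. Yet a material can bear its own weight with most of its reactive ingredients unspent, and storing it unwashed prolongs their contact with the cells. My parked lattices would be full of free DMA at 37 °C. I might finish by noon and have little alive in the earliest prints.

DMA's harm depends heavily on warmth, probably through the rate of uptake, so merely bringing a warm wash forward won't do. Each run needs thirty minutes at 4 °C: ten for curing, then two ten-minute washes with 3 mL per lattice. New medium and the incubator come afterwards. Allowing for a fresh harvest before every run, I'll book the whole day.

I also need a cell-free rehearsal. If I extrude cold, dropping to 3% gelatine methacryloyl will ease the pressure but slow the cure, so the lattice must prove stable for an hour at 37 °C. Time spent cold before illumination may increase stiffness, so I'll match it across runs and measure the resulting gels.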